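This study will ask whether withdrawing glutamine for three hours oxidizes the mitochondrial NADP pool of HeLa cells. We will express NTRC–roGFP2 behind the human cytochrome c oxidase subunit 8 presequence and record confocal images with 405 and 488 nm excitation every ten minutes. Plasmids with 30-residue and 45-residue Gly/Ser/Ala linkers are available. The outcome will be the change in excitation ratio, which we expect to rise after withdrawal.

**Construct.** All measurements will use the 30-residue linker. The order of parts will be presequence, reductase with both catalytic domains, linker and roGFP2. This version reaches HeLa mitochondria, whereas the 45-residue version fails to accumulate there and fluoresces in the cytosol. Its ratios would therefore describe the wrong compartment, however bright the cells looked. Failed import is the likely explanation, although the linkers differ in sequence as well as length. The two respond essentially alike to NADPH in vitro, so that response gives no reason to prefer the longer one.

**Location.** Before analyzing ratios, we will overlay sensor fluorescence with a spectrally separate mitochondrial dye. Only signal that follows the stained network will be treated as mitochondrial. Any claim requiring proof that the protein is inside will be supported by protease protection.

**Specificity.** An inactive control will carry the same presequence and linker, with the reductase's four active-site cysteines changed to serines. We will test purified sensor and control with 500 μM NADPH, expecting only the active sensor to respond. We will use the dimer, since the monomer is unresponsive. Responses to dithiothreitol and peroxide will not count as evidence of NADPH sensing, because the control retains both.

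**Calibration.** Each recording will end with full reduction by dithiothreitol and full oxidation by peroxide. Background-subtracted mitochondrial 405/488 nm ratios will be expressed relative to those two limits.

**Comparison.** Dishes that keep their glutamine will be imaged on the same schedule, because the mitochondrial signal can drift toward oxidation over a few hours in imaging buffer. For each construct, we will subtract the change in these dishes from the change after withdrawal.

**Decision.** We will conclude that withdrawal oxidizes the mitochondrial NADP pool only when the correctly located sensor shifts toward oxidation beyond both the untreated drift and any shift in the inactive control.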